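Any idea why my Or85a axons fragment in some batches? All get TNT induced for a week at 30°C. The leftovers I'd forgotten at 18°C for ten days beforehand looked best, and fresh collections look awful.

My best bet is age at induction. TNT can damage olfactory axons, and young adults are more susceptible. Warmer induction means more toxin and more damage, so a week at 30°C is hard on fresh collections. The leftovers had matured at 18°C first, which probably protected them.

Make that hold standard and lower the dose. Rear at 17°C, keep adults there for about eight days, then induce at 27.5°C for about four days. These are starting values for Or85a, and some damage may remain.

The other main possibility is weaker induction in the older flies, so they look healthy because they saw less toxin. A week at 30°C could also be harder on young flies regardless of TNT.

To separate these, check your old batches' collection and shift dates, then split one day's collection, shifting half immediately and half after the hold. Include inactive TNT at both ages, with about ten brains per group, matched for sex and scored blind. Dissect a few before each shift to catch damage from leaky expression, and stain for TNT after induction. Fragmentation mainly in young, active TNT flies, with comparable toxin levels, points to age. Weaker staining in older flies points to induction, while fragmented controls implicate heat or handling, in which case also try gentler dissection.

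Milder induction could leave some transmission, so confirm the block by imaging odor responses in projection neurons, and use the mildest condition that works.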